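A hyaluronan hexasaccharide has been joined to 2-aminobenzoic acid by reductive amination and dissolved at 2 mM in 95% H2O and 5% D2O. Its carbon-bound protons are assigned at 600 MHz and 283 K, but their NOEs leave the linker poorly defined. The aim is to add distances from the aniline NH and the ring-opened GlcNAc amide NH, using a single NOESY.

The usual approach takes generic exchange rates and settles on pH 7.5 to 8, but those rates need not describe this linker.

Exchange at rate k adds about k/π hertz to a line and drains its NOEs. Suppose the aniline NH exchanges through protonation, at kA × 10^(−pH), and the amide through base catalysis, at kB × 10^(pH − pKw). One rate falls with pH as the other rises, so the faster of the two is smallest where they are equal:

pH = [pKw + log10(kA/kB)]/2.

Underestimating kA tenfold and overestimating kB tenfold therefore puts the prediction a whole unit too low. Guessed constants cannot set the limits of a search.

Instead, take pH 9.4 as the leading candidate, remembering that it comes from one labeled tetrasaccharide and may move with buffer and temperature. Record 1D spectra at 283 K from pH 6 to about 10, more densely above 8.5. Run the NOESY where the weaker linker signal is best. Finally, assign proton and carbon shifts there and at pH 6. Agreement supports using the structure across that range, whereas substantial changes may confine it to alkaline solution.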